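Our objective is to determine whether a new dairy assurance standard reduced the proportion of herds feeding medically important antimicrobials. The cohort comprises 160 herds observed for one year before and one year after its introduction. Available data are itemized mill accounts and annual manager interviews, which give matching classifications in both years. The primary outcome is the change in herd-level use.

Outcome ascertainment will precede any test of change. Premixes dispensed by veterinarians are absent from mill accounts and may be omitted at interview. A herd that switched to clinic purchases could consequently appear, in both sources, to have stopped.

For each year, we will retrieve all attending practices' sales and valid prescriptions, whether electronic or handwritten. Managers will be prompted about outbreak medication in feed or milk. Prescriptions will be reconciled with mill deliveries and practice sales, and deliveries checked back against prescriptions. A herd-year will be positive given any purchase or reported use. Unfilled prescriptions will be reported separately.

We will compare the paired classifications using McNemar's test and present results by supplier, with ionophores analyzed apart.

Omitting veterinary supply may conceal around half of user herds. Because that magnitude is poorly established and could differ between years, no adjustment factor will be applied. If practice records are unavailable, both counts will be stated as minimums, and any decline will be described as applying only to mill-supplied or reported use.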